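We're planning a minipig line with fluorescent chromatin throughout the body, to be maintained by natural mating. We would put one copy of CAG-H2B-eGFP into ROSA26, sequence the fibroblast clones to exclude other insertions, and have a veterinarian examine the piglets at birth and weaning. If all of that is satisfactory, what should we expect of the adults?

Accidental disruption of a gene is the familiar risk, and your targeting and sequencing deal with it. They leave open how much product a powerful promoter will make over a lifetime. A protein that is harmful in excess is harmful wherever its gene sits, and the injury may emerge after the last inspection.

Pigs with randomly integrated CAG-H2B-eGFP can pass early examinations and then suffer disabling axonal degeneration at three to five months, probably from surplus histone fusion. Your single-copy version is untested, so I can only suspect the same outcome, but a clean report at weaning would not exclude it. Only following the animals into adulthood would.

Since you're targeting anyway, put IRES-H2B-eGFP into the ACTB 3′ untranslated region and omit CAG. Expect healthy, fertile pigs with ample signal, about half that of random CAG lines. Mate carriers to wild types, because homozygotes haven't been assessed, and monitor gait in both generations well past five months.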